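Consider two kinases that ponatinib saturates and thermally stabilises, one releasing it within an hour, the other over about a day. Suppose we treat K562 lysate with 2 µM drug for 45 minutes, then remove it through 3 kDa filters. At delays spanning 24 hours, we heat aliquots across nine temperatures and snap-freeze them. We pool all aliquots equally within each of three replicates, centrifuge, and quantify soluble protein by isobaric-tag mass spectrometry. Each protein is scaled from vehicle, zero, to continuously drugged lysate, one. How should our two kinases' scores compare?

We might worry that pooling erases the timing, but each aliquot's bound fraction has already been recorded as soluble or aggregated protein during heating, and mixing does not reverse that aggregation. Equal pooling therefore averages stabilisation over the delays. We lose the shape of the decay curve, but keep its average height, which rises with residence time. Scaling each kinase to its own controls accounts for differences in abundance and maximal stabilisation.

The fast-releasing kinase is protected only in the earliest aliquots, whereas the slow one remains partly protected through most of the series. We expect the slow kinase to score clearly higher, roughly 0.5 depending on the delays chosen, and the fast one much nearer zero.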